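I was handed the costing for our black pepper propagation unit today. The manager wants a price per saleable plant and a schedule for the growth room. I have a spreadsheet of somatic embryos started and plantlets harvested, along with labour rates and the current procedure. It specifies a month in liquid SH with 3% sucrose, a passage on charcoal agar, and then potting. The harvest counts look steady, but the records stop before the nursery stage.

I could divide spending by plantlets harvested, but we can only sell survivors. What I need is total batch cost ÷ (embryos started × conversion fraction × survival fraction).

That makes me question the recipe before pricing it. Pepper converted on sucrose has poor taproots, and I should allow for something like half dying despite the charcoal stage. My simple estimate would be about half the true cost.

Swapping all the conversion sucrose for 30 g/L glucose, still in hormone-free SH, should give sturdy, branched roots and very few deaths after direct potting. We might double output while needing charcoal agar only for stragglers. Multiplication must stay on 10 g/L sucrose, because that much glucose would hold it back.

I'll pencil in 30 days of shaking, with a medium change halfway, followed by 15 days in bagged pots.

I can't assume our nursery will match a controlled room, and the supporting evidence is slim. I'll request a minimum of three flasks for each sugar, inspect the roots and glassiness, and base the final price on how many plants actually establish here.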